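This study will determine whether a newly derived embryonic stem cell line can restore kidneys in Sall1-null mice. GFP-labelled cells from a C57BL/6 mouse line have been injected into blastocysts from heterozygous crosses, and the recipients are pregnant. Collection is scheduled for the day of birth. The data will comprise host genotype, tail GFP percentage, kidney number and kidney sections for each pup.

Collection at birth would be unsuitable for rat cells in mouse hosts, because embryos with enough rat contribution to form kidneys appear to die by about E14.5. Here both donor and host are mouse, so that deadline does not apply. Collection will proceed on the day of birth, when glomeruli and tubules can be examined directly.

All pups will be recorded promptly after delivery, including any found dead, since those without kidneys die soon afterwards. Host genotype will be determined from sorted GFP-negative cells so that donor alleles cannot mask a null.

The primary outcome will be the number of null chimeras with at least one kidney divided by all live-born null chimeras, with an exact 95% confidence interval. Tail GFP percentage will be reported alongside kidney number. Nulls without donor cells will serve as negative controls, and non-null littermates will provide the reference for size and structure.

Sections will be scored for GFP by compartment. Nephrons should be donor-derived, while collecting ducts and stroma may contain host cells.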